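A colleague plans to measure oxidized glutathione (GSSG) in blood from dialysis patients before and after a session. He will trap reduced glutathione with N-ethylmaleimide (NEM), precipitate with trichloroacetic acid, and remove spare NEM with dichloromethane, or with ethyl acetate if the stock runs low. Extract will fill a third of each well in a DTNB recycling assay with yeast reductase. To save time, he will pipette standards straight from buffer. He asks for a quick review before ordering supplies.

The blocking step and the acid are sound, but he should order octanol. With this enzyme and this much extract, dichloromethane roughly halves the recycling rate. His standards would escape that loss, so patients could appear to have half their true GSSG. Ethyl acetate slows the reaction even more, and switching to it midway could create a difference between batches. Chloroform falls between the two. These losses are known from neutralized standards and may differ in size in his acidic extracts.

Octanol retains almost the full rate. Inhibition by dissolved solvent is the leading explanation for the contrast, though leftover NEM or acid has not been excluded, and the choice is the same regardless.

He should shake each supernatant with five volumes of octanol for two minutes, spin for 30 seconds and discard the upper phase, for three rounds altogether. He can then neutralize to pH 7.4 without evaporating. Extracting his standards with dichloromethane should fix the calibration but would leave the signal weak. I recommend octanol, with standards handled exactly like patient samples.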